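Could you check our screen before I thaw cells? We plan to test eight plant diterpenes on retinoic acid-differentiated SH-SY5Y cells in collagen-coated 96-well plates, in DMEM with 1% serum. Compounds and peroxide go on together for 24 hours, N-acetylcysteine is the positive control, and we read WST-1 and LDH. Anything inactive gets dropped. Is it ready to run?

You are judging eight different compounds under one inherited condition. Candidates seldom work best in the same surroundings, so a single setting underrates those it suits least. New RNA-making enzymes, for instance, can look feeble in the standard enzyme's alkaline buffer because they prefer mild acid.

Your inherited condition is the medium, and it could cost you a real hit. DMEM with 1% serum can hide protection by carnosic acid that appears in Neurobasal, even without pretreatment. Nobody knows why, or how many compounds behave this way. N-acetylcysteine protects in both, so it won't warn you.

Add a second arm before you start. One day before treatment, move those cells into serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27. Titrate peroxide separately in each medium and include doses giving matched injury, because it hits harder in Neurobasal. Run 5 µM carnosic acid as a medium-sensitive reference, and drop a diterpene only if it also fails where that reference works.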